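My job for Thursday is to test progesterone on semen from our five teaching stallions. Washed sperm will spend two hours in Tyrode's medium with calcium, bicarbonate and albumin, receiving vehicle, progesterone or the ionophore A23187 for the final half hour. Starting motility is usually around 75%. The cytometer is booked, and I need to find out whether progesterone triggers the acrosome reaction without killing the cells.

These tubes will not be sampled equally if I run them alive. Active sperm in the vehicle tube will join head to head and fall outside my gate, costing perhaps 20–30 points of viability and raising the apparent total reacted fraction. Ionophore stops movement and releases live cells, so it could even seem to improve survival. Every tube needs dispersing, but only after staining and fixation, since dispersal itself breaches membranes.

At the endpoint I will set aside an aliquot for total motility. Another gets diluted roughly twentyfold into 1 mL of Dulbecco's PBS containing calcium and magnesium, for one million sperm/mL. Staining incubations stay dark and at room temperature. Each tube receives 1 µL of fixable red amine-reactive dye for 30 minutes, then 145 µL of 16% paraformaldehyde. Tubes can wait refrigerated for up to six hours.

Next I will pellet the cells, wash with 1 mL of calcium- and magnesium-free PBS containing 2 mg/mL BSA, and pellet again. They get 10 minutes in 200 µL of 1% Triton X-100, deliberately strong, followed by 800 µL of wash buffer and another spin. I will resuspend in 133 µL of Accumax, add 10 µL of FITC-PSA (about 37.5 µg/mL final, titrated beforehand) for 10 minutes, and top up with 200 µL of Accumax to run.

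Low red signal means an intact membrane, and low PSA signal means a reacted acrosome. My table will show intact, total reacted, live reacted and motile percentages, because live reacted sperm may not swim.

Few stallions have been assessed this way, so my vehicle controls matter. If integrity trails motility by much over four points, I will examine a slide for aggregates. I will also watch for the gated fraction rising with ionophore, which would suggest lingering bias.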